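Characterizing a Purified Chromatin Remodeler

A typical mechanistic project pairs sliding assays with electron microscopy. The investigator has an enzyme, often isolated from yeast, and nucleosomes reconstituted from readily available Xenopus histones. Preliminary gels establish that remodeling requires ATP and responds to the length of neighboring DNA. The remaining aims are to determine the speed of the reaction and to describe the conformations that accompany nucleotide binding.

Both aims depend on histone species, which should match that of the enzyme. Foreign histones can preserve normal regulation while probably favoring a ground state. For yeast INO80, they cost well over an order of magnitude in rate and obscure nucleotide-dependent lobe closure.

The appropriate INO80 substrate contains yeast H2A, H2B and H3. The contributions of the dimer and H3 multiply, so replacing only one leaves sliding several times too slow. Xenopus H4 may be retained. These rules derive from a single remodeler on artificial positioning DNA, and substitutions for other enzymes require comparison with a fully matched batch.

To compare substrates, hold DNA and reaction conditions constant and use saturating enzyme in excess over nucleosomes. Lower the temperature or ATP concentration until the rise is measurable. Fit y = p + (y0 − p)exp(−kt), in which y is the fraction remodeled, y0 its initial value, p its plateau and k the rate constant. Then determine structures with and without nucleotide on the matched substrate.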